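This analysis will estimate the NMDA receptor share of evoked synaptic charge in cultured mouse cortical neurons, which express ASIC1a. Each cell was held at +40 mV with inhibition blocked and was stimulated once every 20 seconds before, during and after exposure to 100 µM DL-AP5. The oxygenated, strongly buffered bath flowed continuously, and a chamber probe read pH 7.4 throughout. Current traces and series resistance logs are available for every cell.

Use the ordinary subtraction, treating the current removed by DL-AP5 as the NMDA receptor component. Exclude cells whose series resistance changed by more than 20%, subtract the prestimulus baseline, and average the sweeps within each condition. Integrate over the same window to obtain charge Q, then calculate the share as (Qbefore − Qdrug)/Qbefore. Use washout to assess rundown, and report the mean with a confidence interval that accounts for cells sharing a culture.

The choice of antagonist would matter at roughly pH 6.6 to 7.2. In that range, the L-isomer in DL-AP5 directly potentiates ASIC1a, much as glutamate does, and pure D-AP5 is required. An oxygen-glucose deprivation assay would also need an ASIC control, because even blockers without that action can increase extracellular glutamate and ASIC-dependent death.

These cells remained oxygenated at a steady pH 7.4, where the direct effect is negligible. The racemate is therefore suitable, and the recordings will be analyzed as collected, with no isomer comparison or additional ASIC group.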